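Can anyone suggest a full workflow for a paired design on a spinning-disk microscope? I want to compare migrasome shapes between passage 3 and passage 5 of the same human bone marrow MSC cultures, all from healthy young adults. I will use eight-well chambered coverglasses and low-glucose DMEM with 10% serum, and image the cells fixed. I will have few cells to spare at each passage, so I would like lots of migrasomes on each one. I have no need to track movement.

The choice that matters most is to grow the cells on poly-L-lysine (PLL). Most protocols use fibronectin because migrasomes form on the fibres that crawling cells leave behind. However, a stationary MSC can also leave fibres by pulling its margin inward, and under your conditions PLL gives more migrasomes per cell at 24 hours than fibronectin, laminins, collagen IV or bare glass. It may anchor the fibres better, or it may lead to more retraction, but both ideas are speculation.

1. Coat the glass with PLL at 5 µg/cm². Multiply that by the well area, so that a 0.8 cm² well gets 4 µg. Keep to this dose and your serum-containing medium, as you cannot assume the benefit with other doses or without serum.
2. For the first run, coat additional wells with fibronectin at 5 µg/cm², and seed the same cell suspension on both surfaces.
3. Fix at about 24 hours, using the same interval for both passages. On fibronectin, going on to 72 hours leaves fewer migrasomes per cell and more detached ones. The optimum for PLL has not been pinned down.
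4. Stain with fluorescent wheat germ agglutinin. Focus near the glass and look for swellings along the retraction fibres, where they branch and where they end.
5. Stain for TSPAN4 too, to confirm that these are migrasomes. The fibronectin wells are your positive control.
6. Count lectin-stained migrasomes on at least 50 cells per coating, then repeat the comparison with an independent culture.

The gain is in migrasomes present at fixation. It does not predict harvest yield or function, and any later work on migration trails, chemoattraction or uptake should stay on fibronectin.

For your shape comparison, put both passages on PLL and fix at 24 hours. Move both to fibronectin only if your own counts fail to favour PLL.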